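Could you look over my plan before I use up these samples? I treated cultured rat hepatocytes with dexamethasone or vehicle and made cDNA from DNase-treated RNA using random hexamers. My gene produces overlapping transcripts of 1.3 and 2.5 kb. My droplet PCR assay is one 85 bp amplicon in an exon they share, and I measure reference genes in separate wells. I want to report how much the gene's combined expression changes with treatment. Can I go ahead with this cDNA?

Keep your hexamer cDNA and quantify it by ordinary droplet counting.

Priming would be a concern if you needed several regions of one transcript to appear in the same droplet. In those experiments, both one-step and two-step RT-ddPCR can make intact RNA look fragmented. Labs get mixed results for unknown reasons, so either needs checking on RNA of known integrity. To distinguish your two forms that way, you would make continuous cDNA with SuperScript IV and one gene-specific 3′ primer. For a two-region integrity test on synthetic RNA, you would consider one-step with Poisson-corrected linkage.

You, however, are counting a single shared amplicon. A cDNA covering those 85 bases counts whether or not the rest of the transcript is attached, so your answer does not depend on linkage.

1. Confirm that treated and vehicle samples had matching RNA inputs and reverse transcription conditions, so that their yields are comparable.
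2. Try a few dilutions of pooled cDNA. Choose one that gives distinct clusters, plenty of negative droplets and counts proportional to input.
3. Run every biological replicate, with no-template and no-reverse-transcriptase controls to reveal contamination and residual genomic DNA.
4. Generate droplets, seal, cycle and read, applying thresholds consistently.
5. Calculate copies per droplet as −ln(1 − p), where p is the positive fraction. Divide by droplet volume and correct for dilution.
6. Normalize to reference genes that stay stable under dexamethasone, and calculate the treated-to-vehicle ratio with its uncertainty across biological replicates.

Report that ratio as the change in combined expression of the two transcripts, just as you planned.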